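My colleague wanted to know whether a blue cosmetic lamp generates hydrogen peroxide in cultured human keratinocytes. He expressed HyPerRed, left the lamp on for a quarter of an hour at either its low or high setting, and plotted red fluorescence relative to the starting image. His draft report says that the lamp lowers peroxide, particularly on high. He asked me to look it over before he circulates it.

These traces arise from two competing processes: peroxide brightens HyPerRed by up to about twofold, while blue light progressively bleaches it. Under strong continuous exposure, fluorescence can stay unchanged for a couple of minutes and then slide, most quickly at the highest intensity, while peroxide is actually increasing. That pattern rests on limited experience in yeast, so he must establish the timing in keratinocytes.

His conclusion therefore does not follow from his plot. He should repeat both lamp settings with sensor cells and cells expressing the peroxide-insensitive C199S variant, keeping acquisition identical. Any peroxide increase hidden in the falling traces will appear as the sensor retaining more fluorescence than C199S.

For each cell, he should calculate f(t) = median fluorescence/pre-lamp median fluorescence. He should then plot R(t) = f_sensor(t)/mean[f_C199S(t)], pairing the same setting and time point. Detrending the sensor against its own fitted decay would erase signal.

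Provided the two proteins bleach similarly, R above 1 indicates a relative peroxide increase. Finally, adding peroxide under minimal illumination should brighten only the active probe.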